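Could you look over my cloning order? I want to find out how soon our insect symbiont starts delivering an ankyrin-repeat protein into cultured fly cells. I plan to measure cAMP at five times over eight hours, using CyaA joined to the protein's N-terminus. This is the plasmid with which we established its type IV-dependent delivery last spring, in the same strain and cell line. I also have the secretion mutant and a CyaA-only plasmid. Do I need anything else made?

You can start with what is in your freezer. I would ask for another construct if this were an untested protein, because some substrates need CyaA at the C-terminus for efficient delivery, even though that is where signals normally sit. In that setting, one well-expressed but silent fusion settles nothing. Your plasmid has already been validated for this exact protein, so one orientation is enough.

Confirm expression in wild type and mutant, then add matched numbers of bacteria to the cells. At each of the five times, collect both sets of wells, plus reporter-only and bacteria-free wells to define background. Include last spring's sampling time as your positive control. Repeat the series with independent cultures.

Report the earliest time at which the wild-type signal consistently clears background and clearly exceeds the mutant. Call it the first detectable delivery, since smaller amounts may arrive earlier.

If you later move on to another ankyrin-repeat protein, order both fusions for it. Sharing the repeats does not guarantee the same preference.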